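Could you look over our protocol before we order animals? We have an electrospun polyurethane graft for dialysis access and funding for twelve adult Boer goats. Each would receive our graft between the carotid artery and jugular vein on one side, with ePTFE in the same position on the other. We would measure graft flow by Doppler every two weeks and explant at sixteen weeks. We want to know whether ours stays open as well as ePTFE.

Pairing within each goat is customary because it saves animals, but here it endangers both jugulars. Either material can provoke stenosis near the venous anastomosis. If both sides narrow, the head may drain so poorly that you lose the goat to brain edema within about four weeks.

Implant one graft per goat and preserve the opposite jugular. Randomize six goats to each material, three left and three right. Consider this a feasibility study, since comparing patency will need more animals.

Scan the graft and both outflow veins weekly. Narrowing on both sides threatens the brain and needs prompt veterinary review, however good the flow. Head swelling, dullness, head pressing, ataxia, blindness and seizures are emergencies.

At explant, section the venous anastomosis and outflow vein. Examine the brain after any early death, and count every implanted graft when reporting patency.

This design is an untested precaution, and the grafted vein can still narrow. Results differ between labs, so check your first goats' vein scans to see how much narrowing you get.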